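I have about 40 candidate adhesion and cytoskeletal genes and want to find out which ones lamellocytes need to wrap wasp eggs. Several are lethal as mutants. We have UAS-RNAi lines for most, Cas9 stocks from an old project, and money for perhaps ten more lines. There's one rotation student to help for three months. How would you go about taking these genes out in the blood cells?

I'd run a tissue-specific RNAi screen with the lines you have and save Cas9 for confirming hits. Restricting knockdown to blood cells avoids most of the lethality, and 40 crosses are manageable in three months.

The driver matters most. I'd use Tep4-Gal4 (Bloomington 76750), plus an msn-mCherry reporter. Although known as a progenitor driver, it is also active in lamellocytes and largely spares plasmatocytes, and its early start should give existing protein more time to decay. HmlΔ-Gal4 switches off as lamellocytes mature, He-Gal4 also acts in plasmatocytes, and msn-Gal4 and the weaker atilla-Gal4 start only during differentiation. Check expression with UAS-GFP in infested larvae, and add UAS-Dicer-2 for long hairpins. Spend the first three weeks piloting mys and Rac2 RNAi as positive controls against a background-matched control hairpin. Choose a wasp that your controls encapsulate at least half the time, such as Leptopilina boulardi G486, since virulent strains will hide any defect.

Then screen about ten genes a week in overlapping batches, with controls in each. Lay at 25°C and move larvae to 29°C for stronger knockdown. Expose about 50 second instars to 10 female wasps for two hours, and dissect 30 parasitized larvae per genotype 48 to 72 hours later. Have the student score blind for unwrapped, partly wrapped and fully melanized parasites. Bleed a few siblings too, because failing to make lamellocytes and failing to wrap look alike in a capsule count. If their numbers fall, the gene may be needed in progenitors, so retest with msn-Gal4. If a cross is lethal, drop to 25°C or add tub-Gal80ts and shift a day before exposure.

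Keep the last month for repeating hits with about 100 larvae each. I'd buy two or three driver and reporter stocks now and reserve the rest for independent hairpins or guide lines against the best hits. Check that your Cas9 is UAS-driven, since nos or vasa versions are meant for germline editing. CRISPR is the better choice when a hairpin is weak or missing, and it works with an early driver because edits persist after Gal4 fades, though the cells will be mosaic. For genes with viable mutants, test those directly, and treat RNAi negatives as unresolved unless staining shows the protein is gone, because cytoskeletal proteins can be long-lived.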